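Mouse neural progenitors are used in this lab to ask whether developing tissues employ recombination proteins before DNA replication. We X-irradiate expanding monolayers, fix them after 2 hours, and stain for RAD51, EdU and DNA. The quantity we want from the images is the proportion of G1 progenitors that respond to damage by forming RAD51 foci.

1. Split both sham and irradiated wells between nocodazole and vehicle. Progenitors damaged in G2/M may divide and pass for G1 responders. Having finished replication, they escape a short EdU label.
2. Maintain the drug from 1 hour before irradiation to fixation, including through medium changes. This matters most, because any gap can let damaged daughters through.
3. Establish the concentration in a pilot, starting at 50 ng/mL. Sensitivity varies, so choose the lowest at which shams accumulate mitoses with no anaphases or telophases.
4. Leave EdU in throughout, and reject labeled, mitotic and 4N cells. Both early S cells and cells that slip out of arrest can resemble G1.
5. Confirm that irradiated S/G2 progenitors form foci in nocodazole, so that suppressed recruitment does not mislead you.
6. Count about 200 G1 nuclei per condition in three experiments, and subtract the corresponding shams. A response lost under the block probably came through division, a retained one supports G1 recruitment, and a reduced one suggests both.

The evidence for this effect comes from human fibroblasts, so let your own comparison establish its size in progenitors.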